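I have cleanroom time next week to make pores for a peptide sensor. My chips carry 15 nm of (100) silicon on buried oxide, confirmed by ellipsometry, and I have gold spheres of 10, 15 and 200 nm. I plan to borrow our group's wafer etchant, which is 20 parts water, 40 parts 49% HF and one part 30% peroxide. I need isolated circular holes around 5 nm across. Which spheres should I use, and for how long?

Use the 200 nm spheres for about a minute, but change the etchant first. Yours contains about 160 mM peroxide, eight times what you want. It easily meets the bulk criterion for straight pores, [HF]/([HF] + [H2O2]) above 0.7. On your film, however, large spheres are liable to run sideways and leave slits less than 10 nm wide that can stretch for micrometers. The likely explanation is that they cannot descend past the oxide yet still have enough oxidant to keep cutting.

Here is what I would do.

1. Deposit the 200 nm gold sparsely and count it in dark field. With little peroxide, spheres larger than 1.1 times the film thickness detach and leave 4–5 nm pores. Your 15 nm spheres might stick in their holes, and the 10 nm ones would sink through, leaving openings near 11 nm.

2. Cover any oxide exposed on the back.

3. Just before use, mix 160 volumes of water, 320 of 49% HF and one of 30% peroxide. This is the crucial change, because it brings the peroxide to 20 mM while holding HF at 19 M.

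4. Etch one sacrificial chip under a 10–20 µL drop for 60 seconds and rinse it. Observe every HF precaution, since a little on the skin can kill.

5. Search SEM views several micrometers across before zooming in. Should you find slits, repeat with half the peroxide and the same HF.

6. Look for circular oxide undercuts of 200–300 nm by differential interference contrast. They identify round through-pores even where there are stray surface tracks. Count them for your yield, then obtain diameters by TEM.

Please keep that sacrificial chip in the schedule. The peroxide setting has limited, qualitative backing on slightly thicker silicon, and your doping may shift it.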